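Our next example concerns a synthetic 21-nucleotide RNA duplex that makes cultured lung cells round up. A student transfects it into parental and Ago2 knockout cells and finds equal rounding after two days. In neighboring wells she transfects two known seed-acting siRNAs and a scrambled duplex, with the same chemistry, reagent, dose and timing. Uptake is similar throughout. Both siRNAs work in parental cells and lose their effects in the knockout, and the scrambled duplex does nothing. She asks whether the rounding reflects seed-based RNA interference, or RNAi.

Recall when this sort of knockout misleads us. Someone expresses a transcript from a vector, but validates the knockout with a transfected siRNA. Losing Ago2 can abolish that siRNA's effect while expressed shRNAs carry on, plausibly through other Argonautes. That person needs to see seed-acting controls, expressed the same way, lose activity before arguing against RNAi. Laboratories have had mixed results here, so check it in your own cells whenever you use a vector.

Now, how did our student's RNA get in? She transfected it, exactly as she did her controls. Nothing is being expressed from a vector, so those controls already tell us what happens to a seed-acting duplex delivered this way. Cloning shRNAs would only introduce a difference in delivery.

We can therefore read the plate as usual. Compare each duplex with scrambled within each genotype. The known seed effects disappear without Ago2, and the rounding remains. She should report evidence against seed-based RNAi as the cause of rounding in these cells, and start examining other mechanisms.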